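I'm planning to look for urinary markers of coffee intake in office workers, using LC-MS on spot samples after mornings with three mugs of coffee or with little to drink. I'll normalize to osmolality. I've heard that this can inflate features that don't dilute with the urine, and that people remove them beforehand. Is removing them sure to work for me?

No, though it is the sensible thing to try first. The inflation itself is certain: a fixed signal divided by one third the osmolality looks tripled. Check whether your two mornings differ in osmolality and whether you have such features. Inspect faint peaks, and plot raw signal against osmolality logarithmically, expecting slopes near one for well-behaved features. The catch is that a true coffee marker could rise just enough to offset dilution. Before deleting anything, run a dilution series of pooled urine with blanks. Remove broadly unreliable or unresponsive features, and keep flat ones that dilute correctly for a closer look at their raw levels.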